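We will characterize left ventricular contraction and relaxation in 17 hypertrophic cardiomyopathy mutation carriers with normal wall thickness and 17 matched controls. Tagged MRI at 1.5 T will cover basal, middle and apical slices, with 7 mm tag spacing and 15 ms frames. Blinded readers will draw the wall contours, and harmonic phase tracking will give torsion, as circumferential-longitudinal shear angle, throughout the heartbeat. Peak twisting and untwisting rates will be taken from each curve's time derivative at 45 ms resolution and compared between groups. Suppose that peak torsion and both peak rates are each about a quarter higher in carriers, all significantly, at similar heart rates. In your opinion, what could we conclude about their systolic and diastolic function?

A peak rate depends on both how far the ventricle twists and how quickly it completes the movement. If a control torsion curve is multiplied by 1.25 with its timing untouched, both peak derivatives also rise by 25%. That is the entire effect observed. Matching heart rates does not cancel this scaling, whereas dividing each rate by peak torsion does, giving a carrier-to-control ratio of about 1.25/1.25, or one.

The 45 ms resolution also blunts brief peaks, especially during untwisting. With similarly shaped curves, it blunts both groups proportionally and would not create the difference, although it could conceal a subtle timing change.

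The supported conclusion is therefore one finding: carriers have greater systolic torsion despite normal wall thickness, with rates that rise in proportion. The results do not show faster intrinsic contraction or enhanced relaxation, nor do they establish diastolic impairment. Greater torsion need not mean greater contractility either, because weaker opposition from subendocardial fibers also increases it. Each participant's rates should be normalized to peak torsion, with little group difference expected. Diastolic function should then be judged from untwisting timing, the fraction untwisted before mitral opening and early diastolic strain rate.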